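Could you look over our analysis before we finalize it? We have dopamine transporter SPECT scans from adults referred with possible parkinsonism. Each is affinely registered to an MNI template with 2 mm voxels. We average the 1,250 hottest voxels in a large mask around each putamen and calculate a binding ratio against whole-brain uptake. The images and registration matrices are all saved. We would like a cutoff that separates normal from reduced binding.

Before choosing a cutoff, let the voxel count vary with each patient's registration. Striatal volume grows only as about the 0.4 power of intracranial volume, so stretching a small head to fit the template leaves its striata oversized. Your 1,250 voxels then cover only the brightest core, raising the ratio and possibly hiding disease. Large heads read too low.

1. From each matrix A mapping native to template millimeters, compute DET = |det(A[:3,:3])|, with any voxel-size scaling removed.
2. Confirm that smaller heads have larger values, with most near 1.4. Invert matrices stored the other way.
3. Average the hottest **N = round(1250 × DET^0.6)** voxels per side, making sure the masks hold comfortably more than that.
4. Divide by reference uptake, subtract one, and keep the lower side.
5. Derive your cutoff from these new ratios, since normal values will fall by about a tenth.

Finally, regress the ratio on DET in your normal scans, using both the old and the new values. The positive correlation should weaken, though some will remain.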